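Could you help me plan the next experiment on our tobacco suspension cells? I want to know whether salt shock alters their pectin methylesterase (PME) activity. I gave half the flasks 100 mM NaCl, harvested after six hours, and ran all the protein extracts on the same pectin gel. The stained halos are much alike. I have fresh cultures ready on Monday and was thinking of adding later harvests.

Matching halos arise when extracts contain similar amounts of working enzyme and meet the same conditions in the gel. Salt appears to stimulate PME that is already present, and that stimulus is lost when extraction replaces the surrounding ions. Later harvests would share this blind spot.

On Monday, extract at least three independent cultures with 500 mM KCl and no NaCl. Divide each extract between gels with and without 100 mM added NaCl, loading 5 µg protein in equal buffer volumes alongside boiled controls. Incubate overnight at 37°C, stain with ruthenium red, and compare each extract with itself.

Next, prepare hot-water extracts of alcohol-insoluble residue from shocked and control cells. Spot 5 µg sugar on nitrocellulose and probe with 2F4 and JIM5 for de-esterified pectin. Include cells given salt plus the PME inhibitor epigallocatechin gallate.

Larger halos on salt gels, together with a wall signal that rises with salt and is reduced by the inhibitor, would support activation. This expectation comes from Arabidopsis seedlings, so try several salt doses with your cells.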